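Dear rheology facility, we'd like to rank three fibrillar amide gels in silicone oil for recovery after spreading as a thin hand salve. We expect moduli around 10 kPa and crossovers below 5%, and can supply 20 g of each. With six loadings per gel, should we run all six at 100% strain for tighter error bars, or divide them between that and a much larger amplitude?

Users often worry about weak torque at the probe strain, but gels as stiff as yours should give a clear baseline.

What matters is whether the test is as punishing as the application. Mild damage can be repaired in a way that heavy damage cannot, probably because enough structure is left to link up again. Hands impose far more than 100% strain, so six runs there could give you great confidence in a salve that stays thin after use.

Please divide them. Although G″ should exceed G′ at 100%, that doesn't mean the network is gone: such gels can rebound almost fully there and hardly at all from several hundred percent. We suggest three fresh loadings at 100% and three at 700%, as a first upper limit, on roughened plates. Each would get three cycles of 10 minutes' breaking and 50 minutes' recovery. We'll report both against the initial G′, and you should rank mainly on the 700% figures.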